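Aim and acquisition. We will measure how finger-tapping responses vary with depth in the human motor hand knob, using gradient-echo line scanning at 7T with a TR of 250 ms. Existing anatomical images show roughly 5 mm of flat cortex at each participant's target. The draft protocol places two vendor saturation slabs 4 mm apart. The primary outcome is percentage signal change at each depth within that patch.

We will measure the actual line width before accepting any depth profile. Saturation edges broaden roughly with slab thickness divided by time-bandwidth product, so head-covering slabs can admit tissue far beyond their displayed borders. All of it enters the profile once phase encoding is removed.

Calibration will use phase-encoded images at functional timing, with an unsaturated reference. Slabs of thickness T will be centred at ±(T + G)/2, and the signed gap G will decrease from +5 mm. We will continue below zero, into overlap, only while sufficient centre signal remains. We cannot borrow another site's value, because some systems reach about 7–9 mm with a +4 mm gap and others need overlap, for reasons still unknown.

For each setting, we will average ten cross-line profiles and calculate full width at half maximum (FWHM), retained centre signal and leakage (outside signal divided by total signal). Leakage will be evaluated against the intended 4 mm as well as the FWHM, which alone would favour broad lines. We will identify the narrowest setting with adequate temporal SNR.

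Vendor slabs will probably stop being useful at 6–9 mm, because tightening them also saturates the target. We therefore plan to program four Shinnar–Le Roux bands, aiming for about 4 mm. The inner pair will be 15 mm thick and 3 mm apart, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. The outer pair will use 120 mm, 2.7, 3.8 ms and 120°, with their soft edges clear of the line. Root flipping will lower peak RF power. TR will remain 250 ms, since SAR becomes limiting near 200 ms.

Every session will include a saturated, phase-encoded check of width, centring and residual fat, and we will report measured widths. A cleaner line does not establish better functional sensitivity, so we will assess that in pilot runs.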